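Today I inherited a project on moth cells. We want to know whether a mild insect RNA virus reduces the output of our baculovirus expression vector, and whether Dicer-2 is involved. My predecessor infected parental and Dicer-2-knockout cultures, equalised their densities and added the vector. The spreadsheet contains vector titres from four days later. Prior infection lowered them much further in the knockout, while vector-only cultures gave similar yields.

A virus titre reflects the health of the producing cells as well as any specific block to infection. Removing Dicer-2 weakens antiviral RNA interference, so our mild virus may no longer be mild. I could be looking at the output of a collapsing culture.

Do the existing controls help? The densities were equalised four days before harvest, leaving plenty of time for decline. The vector-only cultures tell me nothing about harm from the RNA virus.

I will therefore give each line that virus alone and follow it to the final collection day, using microscopy and MTT. For each line, I will put 100 × infected signal / mock signal beside log10(vector-only titre / pre-infected titre).

If poorer viability accompanies the larger drop, I will report probable cell injury. I could not even call Dicer-2 dispensable, because injury might have replaced the interference that normally depends on it. If health is comparable, I can interpret the genotypes.

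I am borrowing this concern from limited mosquito-cell evidence, so those wells must tell me whether it applies to moths.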